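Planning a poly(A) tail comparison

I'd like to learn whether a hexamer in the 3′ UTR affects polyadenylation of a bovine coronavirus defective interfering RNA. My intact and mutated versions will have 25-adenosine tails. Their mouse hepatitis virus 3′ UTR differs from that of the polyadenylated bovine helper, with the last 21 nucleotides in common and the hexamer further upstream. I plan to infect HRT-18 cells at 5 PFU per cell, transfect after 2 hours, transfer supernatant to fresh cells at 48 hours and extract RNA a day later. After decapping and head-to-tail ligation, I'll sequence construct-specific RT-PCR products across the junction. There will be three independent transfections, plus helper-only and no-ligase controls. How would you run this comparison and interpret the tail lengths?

The main question is whether a sequenced tail belongs to the construct's own lineage. Coronaviruses recombine, and a crossover within the shared 21 nucleotides could attach a helper-derived end while preserving both the construct-specific primer site and the mutation. Such molecules would be indistinguishable by sequence. To hide a real effect, however, they would have to make up much of the recovered population. The window is short, there is only one passage, and both constructs start with 25 adenosines, enough to support replication without rescue. Takeover is therefore unlikely unless the mutation severely impairs replication. Crossovers further upstream would remove the mouse hepatitis virus primer site or show up in the sequence.

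Residual transfected RNA could also make the tails look alike. Transfer to fresh cells after 48 hours, followed by another day of infection, strongly favours packaged, replicated molecules, so input should be a minor contributor. A parallel transfer from cells transfected without helper would confirm this.

The comparison can be run essentially as planned. The construct-specific primer should sit upstream of the hexamer, so that each read shows the UTR identity, the retained mutation and the tail together. Both constructs should be harvested at the same time, because coronavirus tail length changes during infection. Individual clones or single-molecule reads will give more useful distributions than a bulk trace, and sequencing the input transcripts will show the starting lengths and any homopolymer slippage. Construct abundance should be measured alongside.

Consistently shorter mutant tails would support a role for the hexamer in tail synthesis or maintenance. Similar tails at similar abundance would mean that it is not needed under these conditions, with a 25-adenosine starting tail, although it might matter for shorter ones. Recombination would merit follow-up mainly if the mutant accumulated very poorly yet carried normal tails.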